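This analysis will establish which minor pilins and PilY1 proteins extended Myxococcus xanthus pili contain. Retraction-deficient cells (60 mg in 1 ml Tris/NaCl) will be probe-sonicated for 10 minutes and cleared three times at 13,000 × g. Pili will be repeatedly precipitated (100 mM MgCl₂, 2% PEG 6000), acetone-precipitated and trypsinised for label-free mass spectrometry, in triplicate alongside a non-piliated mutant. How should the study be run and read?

I first need to know whether a protein in this pellet must have come from an extended pilus. Pili shear off with vortexing, whereas ten minutes of probe sonication in one millilitre is a treatment that breaks cells open. Minor pilins and PilY1 also reside in the cell envelope, as unassembled subunits and priming complexes, so lysis releases exactly the proteins I am trying to assign to the fibre.

Would purification remove them? Spinning at 13,000 × g clears cells and large debris but leaves small membrane vesicles and ribosomes, which magnesium and PEG can bring down on each round. Sonication also fragments pili, potentially reducing their recovery. With roughly one tip complex per thousands of PilA subunits, even modest envelope carryover could rival the real signal.

I then wonder whether the non-piliated mutant rescues the comparison. It would if its cellular pools and carryover matched, but removing PilA or an assembly component can alter the abundance, stability or location of these proteins. Enrichment could therefore reflect different envelope contents, while a large shared background could hide true pilus components. Label-free quantification cannot tell me where a peptide originated.

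As written, I expect pili mixed with lysate, probably with minor pilins and PilY1 detected in both strains, and I would not read that as pilus composition. I would replace sonication with vortexing or gentle needle shearing, remove the intact cells promptly, and then precipitate as planned, using a pilA deletion in the same retraction-deficient background as the control. I would check for fibres and dominant PilA, confirm that ribosomal proteins and membrane markers such as PilC or PilO are scarce, and compare equal starting cell masses. I would assign only proteins whose unique peptides co-purify with PilA and are strongly enriched over the control, treating non-detection of these rare subunits cautiously.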